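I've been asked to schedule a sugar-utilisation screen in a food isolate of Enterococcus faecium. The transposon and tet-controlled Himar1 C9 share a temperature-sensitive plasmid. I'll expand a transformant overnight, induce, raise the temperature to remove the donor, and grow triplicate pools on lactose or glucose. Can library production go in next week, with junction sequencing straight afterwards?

The dates depend on cells carrying a harmful activity held in check. Such checks are rarely absolute, and a small toll each generation can eventually empty a culture. That is probably what happens to C9 strains of Chlamydia over several passages. For that host I'd allow time to build the gentler E137K enzyme under promoter and riboswitch control.

But the damage has to be heavy enough, for long enough, to lose the strain before induction. Mine is a brief expansion on a temperature-sensitive plasmid in E. faecium. Under those conditions tet control suffices, and C9 can give tens of thousands of unique insertions. Weakening it could cost me both sites and time.

C9 is therefore the right first choice. I'll book the overnight expansion and induction for next week, followed by the triplicate pools and sequencing.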